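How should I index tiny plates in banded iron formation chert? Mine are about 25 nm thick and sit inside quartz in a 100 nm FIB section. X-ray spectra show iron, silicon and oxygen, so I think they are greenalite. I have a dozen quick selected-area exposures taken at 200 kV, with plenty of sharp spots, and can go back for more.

Go back and let the beam amorphize the quartz first. Many of your spots come from quartz or from double diffraction involving it, and masking the known quartz positions misses the second group. Quartz loses crystallinity faster than greenalite, so both groups disappear while the plate keeps diffracting.

Trying a spare plate first, illuminate the whole selected area without fully focusing the beam, until the quartz gives only a diffuse ring near 4 Å. Then record the plate edge-on. Require the roughly 23 Å superlattice alongside the 7.2 Å basal spacing, which related layer silicates share.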